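Can a group score higher without having more of what is scored? Animals whose mitochondrial DNA is distant from the reference sequence can falsely seem to carry more mixed variants, possibly because their true reads are discarded, leaving a larger share from similar nuclear DNA. Whenever an incidental trait feeds a score, groups differing in that trait seem to differ in the thing measured.

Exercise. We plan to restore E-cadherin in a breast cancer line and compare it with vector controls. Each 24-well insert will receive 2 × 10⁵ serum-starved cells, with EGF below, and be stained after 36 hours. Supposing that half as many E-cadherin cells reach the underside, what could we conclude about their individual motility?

Solution. These groups also differ in something extra that can enter the score. The underside count corresponds to the variant count, and freedom from neighbours to distance from the reference. On a packed membrane, E-cadherin cells may hold each other back, flattering the controls. We could conclude only that fewer cross when crowded.

With another adhesion protein, L1CAM, a long, dense assay can even reverse the apparent effect. For these cells that is a suspicion, so test it. Seed 2 × 10⁴ and 2 × 10⁵ side by side, and fix both early, piloting 4, 8 and 16 hours. Confirm that sparse cells remain mostly single. If the test-to-control ratio shifts with density, report both, and judge individual motility by the sparse inserts.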